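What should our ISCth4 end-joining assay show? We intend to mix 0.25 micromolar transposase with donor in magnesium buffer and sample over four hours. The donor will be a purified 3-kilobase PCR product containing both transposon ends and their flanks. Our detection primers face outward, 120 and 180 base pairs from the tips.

With an enzyme that acts in several steps, I check whether the substrate suits the step being measured, since a form that helps one can hinder another. ISCth4 favours supercoiled targets for integration, but supercoiled donor can leave end joining undetectable, which is why plasmid donors are cut beforehand.

That problem requires supercoiling, and your PCR product is linear, with free ends that release any twist.

Use the donor as it is, with your usual controls. If joining occurs, expect a band of 306–308 base pairs, comprising the two primer distances and a spacer of 6–8. Clone it and screen a few dozen colonies to confirm the junctions.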